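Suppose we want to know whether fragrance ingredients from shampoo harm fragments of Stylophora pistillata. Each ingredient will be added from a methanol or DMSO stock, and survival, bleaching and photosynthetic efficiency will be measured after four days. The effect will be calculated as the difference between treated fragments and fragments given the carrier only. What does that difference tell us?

Both groups receive carrier, so subtraction gives the fragrance's effect in its presence. Seeing the carrier's own effect requires a seawater group and an endpoint that responds.

Your endpoints might not. Dimethylformamide leaves them apparently unchanged over four days in a Montipora digitata clone, yet makes it eject mesenterial filaments. Matching readings therefore cannot establish that methanol or DMSO is inert in Stylophora.

It follows that you should omit carriers where practical. Elsewhere, keep them low and equal, and compare ejection at 96 h in six carrier and six seawater fragments under a stereomicroscope.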